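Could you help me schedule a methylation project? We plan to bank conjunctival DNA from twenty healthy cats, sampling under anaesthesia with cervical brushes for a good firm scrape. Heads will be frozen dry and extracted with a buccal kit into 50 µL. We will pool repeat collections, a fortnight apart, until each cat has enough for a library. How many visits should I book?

The number of visits rests on a collector picked for how hard it scrapes. Scraping is only one stage of recovery. Material must also be reached, held on the tool and given up in the tube, so a tool that excels at loosening it can still deliver little.

Your brush is such a tool, and a calendar built around it would probably commit these cats to avoidable anaesthetics. On healthy feline conjunctiva, a small flocked swab gives about five to six times more host DNA than a cervical brush, even with the animal asleep. It probably sits better in the conjunctival sac and holds and releases scant material better, though that explanation is untested.

Switch to the swab before booking repeats. At the first visit, put a few swabs through your exact freezing and extraction procedure, and quantify a single-copy gene such as albumin in duplicate against a standard curve. Check that the DNA also meets the library kit's quality requirements. Then divide the required input by a yield from the low end of your range, and round up to get the number of collections per cat.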